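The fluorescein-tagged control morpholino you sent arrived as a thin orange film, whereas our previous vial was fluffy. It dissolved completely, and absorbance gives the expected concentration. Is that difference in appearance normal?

Yes, that's normal. Freeze-dried morpholino can end up as a fluffy solid or a thin film, depending on how it dried and whether it picked up a little moisture. The orange is the fluorescein, which looks darker when compact. Since it dissolved completely and gives the expected concentration, use it at your usual dose.

Keep the stock tightly sealed and protected from light. If it has been chilled or frozen, warm it at 65°C for five to ten minutes and vortex before use, as morpholinos can come out of solution in the cold.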